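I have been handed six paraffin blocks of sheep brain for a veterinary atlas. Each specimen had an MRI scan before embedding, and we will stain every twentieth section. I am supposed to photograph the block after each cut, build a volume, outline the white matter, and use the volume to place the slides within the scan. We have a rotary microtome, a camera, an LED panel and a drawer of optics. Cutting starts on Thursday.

I only get to photograph each face once, so lighting comes first. If I shoot straight on, I will see through the wax to tissue that belongs to later sections. I need the surface reflection.

That suggests Brewster's angle, arctan(n) for refractive index n, or about 57° from the normal. But sitting exactly there would give me prominent knife marks and feeble anatomy, probably because the reflection mostly records the wax finish. I will treat it as my starting position.

1. I will mount the block with its long axis horizontal, place the diffused panel and camera on opposite sides at 57°, and set a polarizer to pass the s-polarized reflection.
2. Once I have trimmed into both gray and white matter, I will raise the panel a few degrees and aim it down at the block. The camera and polarizer stay put. This is the step that matters most.
3. I will try several offsets on that face. Strong stripes over faint anatomy mean I should go farther, and buried tissue means I should come back. I want the best contrast with negligible show-through, even if stripes remain.
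4. I will clamp everything and identify white matter by anatomy. The offset can reverse which tissue is brighter, so any adjustment means rechecking thresholds.
5. Using a telecentric lens, I will photograph a grid in the cutting plane and fit an affine transform to undo foreshortening. I will align frames by translation along the microtome's travel only.
6. For leftover stripes, I will try normalizing columns against their neighbors and, separately, masking the stripes' Fourier band while sparing the center. Both get median filtering, and I keep the cleaner result.
7. I will inspect orthogonal views for depth smearing, register MRI to the stack nonlinearly in 3D, then match slides in 2D.

The support for this lighting is qualitative, with no established offset, so I will check my first block's boundaries against its stains before cutting the others.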